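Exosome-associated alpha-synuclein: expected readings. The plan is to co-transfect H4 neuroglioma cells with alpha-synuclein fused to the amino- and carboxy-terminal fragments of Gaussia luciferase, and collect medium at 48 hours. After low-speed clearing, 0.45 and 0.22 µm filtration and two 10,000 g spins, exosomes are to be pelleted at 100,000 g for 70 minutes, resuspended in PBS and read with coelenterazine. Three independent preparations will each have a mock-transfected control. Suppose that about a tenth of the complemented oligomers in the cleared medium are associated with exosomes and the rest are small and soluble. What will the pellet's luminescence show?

The pellet should luminesce clearly above the mock control in all three preparations, with roughly a tenth of the cleared medium's total activity, or somewhat less after recovery losses. Most activity will stay in the supernatant.

Light is produced where alpha-synuclein molecules bring the two luciferase fragments together. Spinning at 100,000 g for 70 minutes collects exosomes and their cargo, whereas small soluble oligomers sediment poorly. Coelenterazine crosses membranes, so enclosed oligomers can contribute along with those on the surface. Because the pellet is concentrated, it may be brighter per microlitre than the medium, so compare totals corrected for volume. Mock pellets contain no luciferase and should give only background.

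Could the tags themselves steer alpha-synuclein into exosomes? That would matter when extending the finding to the native protein, but the assumed tenth already describes the tagged oligomers being measured. However they got there, they will pellet with the vesicles, so the expected reading is unchanged: a reproducible signal representing a minority of the released oligomers.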